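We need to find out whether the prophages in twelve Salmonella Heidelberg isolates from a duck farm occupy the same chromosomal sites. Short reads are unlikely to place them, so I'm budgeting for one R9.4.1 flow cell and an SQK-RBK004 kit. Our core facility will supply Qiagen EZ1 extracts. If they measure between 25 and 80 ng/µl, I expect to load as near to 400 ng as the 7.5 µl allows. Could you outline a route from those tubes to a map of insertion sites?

Your map depends on assemblies that run through each prophage into the flanking chromosome, and the step to change is loading. You would be adding 5 to 7.5 µl of EZ1 eluate, and anything over 2 µl inhibits rapid library preparation. That is known from bench experience rather than a documented comparison, but I would build the plan around it.

1. Measure every extract by Qubit and multiply by two to find the nanograms available in 2 µl.

2. Where that comes to roughly 125 ng or more, mix 2 µl of eluate with 5.5 µl of water. An 80 ng/µl extract gives 160 ng, and you should accept that. With your serovar and chemistry, about 125 ng of unpurified DNA can close the chromosome without short reads, although it may not do so as reliably as 400 ng. Routine purification yields no detectable benefit in depth, read length or closure.

3. Clean the extracts that fall far below that. A 25 ng/µl tube offers only 50 ng, an untested input. Add 1× AMPure beads and flick to mix, wash according to the manufacturer's instructions, and air-dry for up to 20 minutes. Elute in 20 µl of water and repeat the Qubit reading. You can then use up to 400 ng in 7.5 µl.

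4. Barcode the twelve samples, pool them and sequence for 48 hours.

5. Assemble each with Flye. If a chromosome does not close, try Canu before drawing conclusions about a prophage near a contig end.

6. Annotate the prophages, align the closed chromosomes and compare the genes on either side of each insertion.

When the tubes arrive, send those near 60 ng/µl or above straight to the 2 µl dilution, put the much weaker ones through beads, and draw your map from the closed chromosomes.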